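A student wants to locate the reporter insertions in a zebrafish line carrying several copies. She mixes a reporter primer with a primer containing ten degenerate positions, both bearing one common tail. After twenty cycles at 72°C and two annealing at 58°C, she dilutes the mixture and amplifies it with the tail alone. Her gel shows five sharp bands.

**What are the bands likely to be?** They are probably reporter junctions. Tallying possible degenerate sites misleads because few get used. Background apparently takes two rare priming events, whereas linearly enriched reporter flanks take one.

**Which setting matters most?** She should keep the cooler cycles to between one and three, never above five, since extra ones let background build.

**How can she check, given that the evidence comes from maize?** She should repeat round one with each primer alone, reamplify and expect no sharp bands. Cloned products should show reporter sequence continuing past her primer into zebrafish DNA.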